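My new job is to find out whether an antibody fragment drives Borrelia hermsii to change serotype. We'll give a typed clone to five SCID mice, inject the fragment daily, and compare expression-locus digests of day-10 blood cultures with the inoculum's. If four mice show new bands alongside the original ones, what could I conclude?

The only baseline is the starting population, so I'd be assuming that nothing changes unless I apply pressure. Yet variation that arises unprompted piles up in untreated populations too, and a before-and-after comparison hands all of it to the treatment.

These spirochetes undergo gene conversion with or without my fragment. I could end up reporting an effect for something inert.

Four mixed cultures would tell me almost nothing, then. Untreated SCID mice should themselves be expected to give mostly mixed cultures by day 10, although the evidence is sparse and the frequency unexplained. I need a vehicle group from the same inoculum, and earlier bleeds from both groups. I'll start at day 3, without presuming a clean baseline, because that expectation is borrowed from immunocompetent mice. I'll keep outgrowth brief, exclude partial digestion, and measure each mouse's variant fraction by deep sequencing, crediting the fragment only with an excess over same-day controls.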